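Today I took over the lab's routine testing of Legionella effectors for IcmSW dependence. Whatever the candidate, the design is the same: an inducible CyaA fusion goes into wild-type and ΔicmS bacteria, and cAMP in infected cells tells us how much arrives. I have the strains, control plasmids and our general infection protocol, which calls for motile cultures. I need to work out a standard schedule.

What must be true for a weak mutant signal to mean that an effector needs the adaptor? Both strains must have an intact transporter. Our general protocol breaks that condition, because ΔicmS bacteria degrade DotL, the coupling protein, as growth levels off. Even RalF would suffer. I could match the flasks perfectly and still be comparing a sound apparatus with a depleted one.

Do I lose anything essential by going earlier? Native effectors often appear late, but mine are made on demand, and exponentially growing cells can already secrete.

So my schedule will be IPTG in early exponential growth, about two and a half hours of induction, and harvest in late exponential growth with DotL still at wild-type levels. I'll fix that deadline from an hourly blot series and count backwards. If time is tight, induction moves earlier and the deadline stays put.

I'll accept runs in which RalF export is about normal and SdeA export is badly impaired. I don't know how much late harvesting would distort our numbers, so I'll also try RalF from stationary cultures.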